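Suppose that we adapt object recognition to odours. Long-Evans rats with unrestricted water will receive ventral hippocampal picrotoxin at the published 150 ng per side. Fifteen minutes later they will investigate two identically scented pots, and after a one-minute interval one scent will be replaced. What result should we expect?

The subjects control their own exposure, under a dose vetted elsewhere. Whenever a treatment interferes with gathering information, a later test can mistake what was never learned for what was lost. Less sniffing of the first pots could therefore flatten preference and exaggerate any odour amnesia.

With objects, this reputedly subconvulsive dose can shorten sampling and cause seizure-related signs in most rats, even without aversive stress. Hippocampal involvement also remains possible, because dorsal inactivation can impair object recognition at one minute. Evidence across laboratories is mixed, so for this strain and task, weaker preference is only a tentative prediction.

Check with a pilot. Count wet dog shakes and other seizure signs, particularly 5–30 minutes after infusion, and compare initial sniffing time with saline. Lower the dose if signs emerge, examining 100 ng just as critically. Attribute a deficit to memory only if it survives without signs or reduced sampling.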